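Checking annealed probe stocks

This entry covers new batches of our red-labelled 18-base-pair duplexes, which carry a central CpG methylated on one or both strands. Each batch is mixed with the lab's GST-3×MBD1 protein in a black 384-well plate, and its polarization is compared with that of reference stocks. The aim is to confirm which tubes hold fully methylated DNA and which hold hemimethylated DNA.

Most people reach for 150 mM NaCl, but there this protein binds both duplexes alike.

1. Use 400 mM NaCl, which reveals the methylation preference, probably by suppressing nonspecific electrostatic binding.
2. Add 1.5 µM protein to 10–20 nM probe, because high salt lowers affinity.
3. Read both references and their mixtures after 10–15 minutes, checking separation and linearity, because results elsewhere are mixed.
4. If separation is poor or the construct changes, titrate to several micromolar protein across 150 to at least 400 mM NaCl, since the optimum can shift.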